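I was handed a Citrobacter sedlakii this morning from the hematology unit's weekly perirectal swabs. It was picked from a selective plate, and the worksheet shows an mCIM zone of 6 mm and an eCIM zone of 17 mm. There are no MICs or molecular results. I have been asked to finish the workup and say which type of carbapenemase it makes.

These numbers arise when cells destroy a disk's meropenem in plain broth but leave some intact with EDTA. A metallo-β-lactamase (MBL) would do that. But the tube holds around 500 times the cell density of an MIC well, so the native serine enzyme SED-1 might suffice, and EDTA plus drug might simply suppress the bacteria. That account is inferred from scant evidence, so I must test both possibilities. The selective plate doesn't prove resistance.

Today I'll enter the zones as positive, mark carbapenemase and class unconfirmed with susceptibility and molecular results pending, and ask that precautions continue. I'll order carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. If I find resistance and an MBL gene, I can report normally.

What if everything looks susceptible and PCR is negative? That is where I must keep going. IMP-27 is a real MBL whose producers can look much like that, and Xpert Carba-R misses it. NG-Test CARBA 5 catches it only variably. Precautions stay until I have inhibitor results or a genome.

Without validated cutoffs, I need serine and MBL controls in every run. First I'll redo the mCIM using imipenem and imipenem-relebactam. A zone regained with relebactam would point toward a serine enzyme.

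Next I'll take growth away, incubating a 10 µL loopful with a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, before plating the disks. So much EDTA probably inhibits the indicator, so my controls replace the 5 mm rule. I'll also set EDTA and meropenem disks near each other on the isolate's lawn, where no synergy would count against an MBL.

Then come twofold inoculum dilutions in the mCIM and MICs from 5 × 10^5 to 10^8 CFU/mL. Rapidly vanishing inactivation would suggest a density effect, though real carbapenemases can share it.

If I'm still unsure, I'll sequence, search for IMP variants, GES and IMI, and check read depth for SED-1 gene amplification.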